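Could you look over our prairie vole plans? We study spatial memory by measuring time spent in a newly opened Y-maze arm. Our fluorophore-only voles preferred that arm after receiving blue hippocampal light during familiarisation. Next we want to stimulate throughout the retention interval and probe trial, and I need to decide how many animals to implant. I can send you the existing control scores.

Most people would calculate power from those scores, but hold off. Moving light into the interval and probe can leave even opsin-free mice exploring at chance, with no preference for stimulation to remove. Support is limited in mice, so voles need their own check.

First, assume control preference of only 50–55%. Next, run tethered, fluorophore-only voles with precisely the proposed illumination. If they score clearly above 50%, base your implant numbers on that margin and its variability. If they hover near it, change the task before operating on more animals.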